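Can several measurements agree simply because they share a blind spot? A narrow X-ray beam reveals how metal is bound in a leaf, but only at fairly metal-rich points. Hotspots and apparent background can thus match while the dilute tissue goes unsampled, which possibly explains why bulk samples give a different answer.

Microbiologists score a yeast's response to a rival by cleared growth, death staining and colony counts. All three register only inhibition or death, so all can say "no response" while the cells change shape. In leaf and yeast alike, one limitation defeats every measurement at once. Try finding it in this experiment.

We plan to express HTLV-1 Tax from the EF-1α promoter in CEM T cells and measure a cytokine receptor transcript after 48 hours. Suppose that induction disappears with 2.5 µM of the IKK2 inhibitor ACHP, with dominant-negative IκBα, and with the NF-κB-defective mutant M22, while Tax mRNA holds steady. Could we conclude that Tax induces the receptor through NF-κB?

Just as the yeast assays all look at harm, these tests all remove NF-κB activity, and none can separate the consequences of doing so. What goes unobserved, like the dilute tissue or the cell shape, is Tax protein. If that falls, even an NF-κB-independent target could go quiet, and we would draw the wrong pathway.

You couldn't deduce the next fact, so learn it. In T cells, Tax stability can depend on NF-κB, and each of these interventions can deplete the protein despite an independent promoter and steady mRNA. Findings vary between labs, so you must look in your own cells.

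Unlike the earlier cases, our tests disturb the system, so we may need a matched comparison as well as another measurement. Quantify Tax protein in the same harvest. If it is lower, dilute the wild-type plasmid with empty vector and plot induction against Tax in uninhibited cells. A blocked sample on that curve could be explained by Tax loss. One well beneath it supports an additional role for NF-κB.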